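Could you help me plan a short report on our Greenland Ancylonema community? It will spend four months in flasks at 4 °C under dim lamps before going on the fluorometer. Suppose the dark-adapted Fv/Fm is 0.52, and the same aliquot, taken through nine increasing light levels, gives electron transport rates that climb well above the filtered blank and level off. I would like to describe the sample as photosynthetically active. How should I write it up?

Go ahead with that description. The claim becomes unsafe when it rests on Fv/Fm alone, because Greenland ice algae can show about 0.5 after five months at 4 °C with no detectable photosystem II electron transport. Your light series, however, is a rapid light curve, and clear transport in that very aliquot answers the question.

Plot rETR = 0.5 × E × (Fm′ − F)/Fm′ against irradiance E, give the maximum alongside your Fv/Fm, and state the storage conditions. Then write that the sample was photosynthetically active at four months.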